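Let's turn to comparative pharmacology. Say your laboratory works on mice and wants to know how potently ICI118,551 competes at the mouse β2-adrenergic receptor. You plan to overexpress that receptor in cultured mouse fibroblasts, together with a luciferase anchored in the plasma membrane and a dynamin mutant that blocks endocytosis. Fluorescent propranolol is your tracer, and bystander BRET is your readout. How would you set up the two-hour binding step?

Put the plate on ice. In HEK 293T cells overexpressing β2-adrenergic receptors, two hours at room temperature with a little ICI118,551 makes the signal climb, even with endocytosis blocked. No simple competition model can fit a climb. Ice gives those cells an ordinary descending curve again.

Whether fibroblasts show the same rise is unsettled, but ice costs almost nothing and is the default for this receptor. Remember that cold changes affinity, so the temperature goes with your answer. Chill your fibroblasts for both hours, fit one site, and quote an on-ice IC50.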